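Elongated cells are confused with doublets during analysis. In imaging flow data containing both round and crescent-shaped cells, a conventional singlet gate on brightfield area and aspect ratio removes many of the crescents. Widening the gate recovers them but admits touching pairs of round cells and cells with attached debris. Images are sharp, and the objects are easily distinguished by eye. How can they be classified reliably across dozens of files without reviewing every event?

Replace the single gate with separate gates for round cells and crescents, using features chosen from hand-labeled examples. Area and aspect ratio cannot separate a crescent from a pair because both are similarly large and elongated.

Start with a generous gate on focused cells, then tag about 100 to 200 examples each of round singlets, crescents, doublets and cells with debris, drawn from several files. Check the masks first, because a loose default mask can fill in a crescent's hollow or a doublet's waist. In IDEAS, try an Object or AdaptiveErode mask.

Gate the round singlets by circularity, then use Feature Finder to rank features for the remainder. Good candidates are maximum thickness, symmetry and lobe count, since crescents are narrow and curved while pairs have two thick lobes. If you have a nuclear stain, add nuclear spot count, remembering that it also flags dividing cells. Attached debris often shows up in side scatter or brightfield texture.

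If two or three successive gates are insufficient, train a classifier on the same labels using the IDEAS machine learning module or a random forest on exported features.

Validate on files excluded from training, measuring recovery and contamination for each class. Crescents seen end-on can look round, so expect some undercounting. Then lock the template, batch process everything, and spot-check about 50 events per class from each acquisition day, including the rejects.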